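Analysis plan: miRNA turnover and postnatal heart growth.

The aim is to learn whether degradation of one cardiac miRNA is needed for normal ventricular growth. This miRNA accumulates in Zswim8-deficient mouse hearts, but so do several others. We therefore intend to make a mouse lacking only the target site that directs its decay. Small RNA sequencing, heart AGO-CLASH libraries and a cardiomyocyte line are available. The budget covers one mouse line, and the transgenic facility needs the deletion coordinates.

Hastily deleting the site with the most chimeras could remove an ordinary target, leave turnover intact and make a normal heart look like evidence that turnover is unimportant. Counts reflect expression, binding and ligation, so we will use them only to establish contact.

We will extend peaks about 10 nucleotides upstream and predict duplexes. Eligible sites must lie in UTRs or noncoding RNAs, match the seed perfectly, have at most seven consecutive mismatches after it, and pair at least six consecutive bases among the miRNA's final 13. Both paired segments must have positive vertebrate phyloP scores.

Survivors will be ordered by minimum free energy against the miRNA's 3′ region alone, most negative first. Because labs report mixed success, we will check where known triggers fall.

About three expressed candidates will undergo CRISPR interference in cardiomyocytes shown to degrade the miRNA through ZSWIM8. Two guides must raise the miRNA without its passenger. We will release coordinates only when site deletion in cells raises the miRNA and ZSWIM8 loss adds little more. A remaining response will prompt combined deletions.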